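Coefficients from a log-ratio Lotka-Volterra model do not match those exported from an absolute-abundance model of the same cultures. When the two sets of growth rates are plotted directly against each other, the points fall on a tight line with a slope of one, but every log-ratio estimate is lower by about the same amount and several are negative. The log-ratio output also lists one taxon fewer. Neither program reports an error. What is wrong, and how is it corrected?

Nothing is wrong with either fit. An additive log-ratio model describes each taxon relative to a reference, so each reported growth rate is that taxon's rate minus the reference's rate. This gives a slope of one and a constant offset. Negative values mean a lower intrinsic rate than the reference, and the missing taxon is the reference itself, whose relative rate is zero.

To put the outputs on the same footing:

1. Identify the missing taxon and confirm that it is the denominator in the settings.
2. Look up its growth rate in the absolute model, which should roughly equal the offset.
3. Subtract that rate from every absolute growth rate and replot. The points should fall on the identity line. Alternatively, add it to the log-ratio estimates to express them as absolute rates.
4. For interactions, subtract the effect of each taxon on the reference from its effect on the focal taxon. If the log-ratio model uses proportions as predictors, also multiply by typical total abundance, and expect close agreement only if that total is fairly constant.

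Proportions alone cannot recover the offset, so use the absolute model when you need actual growth rates, and name the reference whenever you report the log-ratio ones.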